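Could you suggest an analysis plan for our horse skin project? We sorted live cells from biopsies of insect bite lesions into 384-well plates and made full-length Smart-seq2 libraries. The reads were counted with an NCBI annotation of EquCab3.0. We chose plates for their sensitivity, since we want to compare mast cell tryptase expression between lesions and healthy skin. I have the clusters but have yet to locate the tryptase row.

The usual route is to look up TPSAB1 and TPSB2, browse uncharacterised loci and then sequence deeper, but none of that finds a gene bearing someone else's symbol. Horse tryptase seems to be listed as RET, reportedly in release 103, and plates inherit an annotation error just as droplets do.

Start from the wells expressing MS4A2, FCER1A, LTC4S, HPGDS and GATA2. Rank their genes by fold change against the remaining wells, watching for RET or another unlikely leader.

Give most of your attention to what that entry encodes, as your release may differ. Translate it and align it to human tryptases. You want close similarity, a preserved histidine, aspartate and serine triad, and a length near 275 residues, compared with roughly 1,100 for the kinase.

If it matches, plot that row and confirm that it tracks MS4A2 and FCER1A. Use it for your lesion comparison as "tryptase (annotated as RET)", correcting the mapping before any orthologue or pathway work. This indirect assignment will not tell you which of the two tryptase genes you have.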